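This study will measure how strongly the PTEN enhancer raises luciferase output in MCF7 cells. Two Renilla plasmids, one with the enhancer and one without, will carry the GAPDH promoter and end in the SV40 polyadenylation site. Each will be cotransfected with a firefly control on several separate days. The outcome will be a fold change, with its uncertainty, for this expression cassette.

**Choice of reporter.** An SV40 ending can conceal enhancer activity in MCF7 cells when the promoter comes from PTEN or NUDT21, both genes with alternative 3′UTRs. There, output can rise with a weak proximal polyadenylation site while staying flat or dropping with SV40, so both endings need testing. Our promoter comes from GAPDH, a single-UTR gene. With it, this enhancer raises transcription and the SV40 reporter captures the effect. A proximal-site pair would add nothing, so the two planned plasmids are sufficient.

**Procedure and analysis.**

1. We will transfect equimolar reporter amounts in 24-well plates, using 400 ng per well for a 5,000 bp plasmid and scaling the mass with plasmid length. Each transfected well will also receive 100 ng of firefly control.
2. Every plate will contain replicate wells of both constructs, along with untransfected wells for background.
3. At 24 hours, we will read both luciferases and confirm that the signals lie within the instrument's linear range. Wells whose firefly signal is indistinguishable from background will be excluded as failed transfections.
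4. We will subtract background from each channel and divide Renilla by firefly for each well.
5. Within each day, we will average these values by construct and divide the enhancer mean by the promoter-only mean. Each day will count as one independent replicate.
6. We will calculate the mean log fold change and its 95% confidence interval across days, then convert both back to the original scale.

**Interpretation.** An interval wholly above one will count as enhancement. If it includes one, we will report no detectable enhancement and give the upper limit. The conclusion will apply to this cassette, with no claim about the endogenous PTEN gene. We will proceed with the SV40 pair and report its fold change as the primary result.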